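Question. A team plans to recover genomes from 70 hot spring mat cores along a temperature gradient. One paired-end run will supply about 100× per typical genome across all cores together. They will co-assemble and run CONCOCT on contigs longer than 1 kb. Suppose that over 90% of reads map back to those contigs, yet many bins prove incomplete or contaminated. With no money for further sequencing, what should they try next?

Model answer. Most people would blame the assembly for losing sequence, but the retained contigs account for nearly all the reads.

More telling is the gap between the ample evidence overall and the scant evidence per observation. When only a few events are expected, seeing none or several is largely an accident. A procedure that adds a small constant, takes logarithms and assumes normal scatter can turn those accidents into apparent structure.

The events here are reads landing on a contig in one core, where depth averages about 1.4×. CONCOCT uses that procedure, so it may separate contigs that belong together and unite others, particularly short ones from uncommon organisms. The team could abandon usable data as too complex to resolve. This remains a hypothesis for mats, and findings elsewhere are inconsistent.

They should try a binner suited to sparse data: numerous shallow samples can undermine coverage-based clustering while helping a multinomial mixture, as implemented in MetaGen. This means counting raw reads for every contig in every core, keeping all 70 columns. Starting clusters come from the best-covered contigs, the top 10–30% by read count, grouped by cosine distance. Memberships and sample proportions are then updated until stable, with BIC selecting the number of genomes. To test the diagnosis, they should run both binners on a simulated mat at their depth and compare single-copy genes in the real bins. If sparsity is responsible, the count model should give cleaner, more complete genomes.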